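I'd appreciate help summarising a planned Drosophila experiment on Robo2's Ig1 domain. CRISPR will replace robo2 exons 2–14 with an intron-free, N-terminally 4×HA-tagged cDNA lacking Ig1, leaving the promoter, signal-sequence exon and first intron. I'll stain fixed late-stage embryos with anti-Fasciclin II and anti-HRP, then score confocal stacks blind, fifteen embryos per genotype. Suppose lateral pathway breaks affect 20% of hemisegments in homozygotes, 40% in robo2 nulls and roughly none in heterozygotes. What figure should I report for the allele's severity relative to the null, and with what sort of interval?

I'll begin with what a break represents. Fasciclin II staining marks particular longitudinal axon bundles, so a gap appears when lateral axons stall or shift into a more medial bundle. Weak staining or immature embryos could mimic that, but such artefacts should also affect heterozygotes, which show roughly none. Anti-HRP provides a further check on the overall scaffold.

What would I see if Ig1 were dispensable? Homozygotes should look normal, unless the tag or loss of introns itself impaired Robo2. To account for 20% breaks, those changes would have to reduce function substantially, since a single normal copy is enough to prevent them. That seems unlikely when the native promoter, signal sequence and first intron remain and the tag is a short epitope. A matching full-length tagged knock-in would formally assign the defect to Ig1, but the severity of the allele as built does not depend on that assignment.

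My other concern is the unit of sampling. Hemisegments within an embryo share its age, staining and physiology, so counting them as independent would make the interval too narrow. With roughly 14–16 per embryo, independent counting would give a 95% interval of about 0.37–0.68 for the ratio. If clustering doubled the variance, that would widen to roughly 0.32–0.77. This affects precision without moving the estimate.

I would report the allele as about 50% as severe as the null for lateral pathway breaks, calculated as (20 − 0)/(40 − 0), alongside the raw frequencies. I would give a 95% bootstrap confidence interval, resampling whole embryos within each genotype and recalculating the ratio each time. Roughly 30–80% is a reasonable planning range, but the actual limits require the per-embryo counts. The figure describes a partial loss of function for this phenotype and does not mean that the protein retains half its biochemical activity.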